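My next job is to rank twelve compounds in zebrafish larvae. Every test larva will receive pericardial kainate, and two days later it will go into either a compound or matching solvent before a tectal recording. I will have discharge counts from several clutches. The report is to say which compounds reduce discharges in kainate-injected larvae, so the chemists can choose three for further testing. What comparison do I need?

I should compare each compound with solvent-treated, kainate-injected siblings recorded at the same time after injection. The ordinary screening design is enough.

I do remember that injected kainate remains in the larval head for days, so these animals will still carry it when I record. If I were claiming that their seizures were spontaneous, or that a hit treated chronic epilepsy, I would need head measurements through the last recording and seizures that continued with the drug near blank.

But my report asks only which compounds reduce discharges in injected larvae. Retained kainate might drive those discharges, or a lasting change in the brain might. A reduction relative to solvent is a valid result under either explanation, so a clearance curve would not change the question I can answer.

I will randomize larvae within each clutch, interleave the groups on the rig and score the traces blind. Then I will estimate each reduction with its uncertainty, allowing for clutch. I am going ahead as planned and will send the chemists that ranking.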